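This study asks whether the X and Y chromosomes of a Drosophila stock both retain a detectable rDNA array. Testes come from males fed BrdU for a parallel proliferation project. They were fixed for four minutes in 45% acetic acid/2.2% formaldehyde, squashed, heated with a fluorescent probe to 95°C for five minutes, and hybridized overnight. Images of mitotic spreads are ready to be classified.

The 95°C step denatures all the chromosomal DNA, so hybridization is meant to occur regardless of BrdU. Fixation in 45% acetic acid becomes a problem in chromosome orientation FISH, where only the BrdU-containing strand should be digested and acid damage can expose unintended targets. These slides depend on no such selectivity, and their fixative is suitable. We will identify the X and Y in each complete spread, record whether each carries signal above local background, and summarize the calls by male, using the existing images.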